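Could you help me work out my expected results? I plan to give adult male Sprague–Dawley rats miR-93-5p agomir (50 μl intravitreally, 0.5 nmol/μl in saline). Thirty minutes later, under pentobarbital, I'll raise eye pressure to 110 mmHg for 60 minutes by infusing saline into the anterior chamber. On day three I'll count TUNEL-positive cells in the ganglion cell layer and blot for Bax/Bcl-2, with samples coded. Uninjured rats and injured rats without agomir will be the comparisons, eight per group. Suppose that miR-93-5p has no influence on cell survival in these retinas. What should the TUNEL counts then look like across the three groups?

I picture what a ganglion cell experiences, starting with the injection. Its eye holds a few tens of microlitres of vitreous and normally receives 2–5 μl. Now 50 μl arrives, roughly the whole vitreous volume or more. Either pressure surges and its blood supply stops, or fluid escapes, possibly with retinal detachment or lens damage. Thirty minutes later, perhaps still poorly perfused, it faces another hour of ischaemia. Its counterpart in the injured control gets only that hour.

Could the puncture or modified RNA instead protect it? Puncture can induce survival factors, and RNA can provoke inflammation, but I would expect both effects to be small beside this mechanical insult.

So even with an inert miRNA, I would not expect the injured groups to match. Uninjured retinas should have almost no TUNEL-positive cells, injured controls clearly more, and agomir eyes probably more still, with wide scatter from reflux. Severely damaged eyes could score deceptively low if their cells have already disappeared by day three. I would check whether 50 μl is a transcription error, inject about 2–5 μl, add a volume-matched scrambled agomir group and count surviving ganglion cells. Then I would expect similarly elevated counts with agomir and scrambled control.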